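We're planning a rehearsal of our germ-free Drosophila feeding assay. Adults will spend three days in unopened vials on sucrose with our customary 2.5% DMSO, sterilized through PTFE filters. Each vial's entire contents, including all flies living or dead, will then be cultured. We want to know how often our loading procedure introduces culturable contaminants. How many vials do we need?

People often worry about DMSO attacking the filter, but PTFE resists it. More striking is the use of a customary recipe on animals stripped of their microbes, since such animals can succumb to exposures that they normally tolerate. Indeed, 2.5% DMSO can kill germ-free adults while sparing conventional ones, which is why survival assays should start near 0.25%, with vehicle tests in every microbial condition.

To mislead you, however, those deaths must enter the result. You culture everything, alive or dead, and score only microbial growth, so keep your recipe.

With no positives among n independent vials, the upper 95% limit on the contamination rate is about 3/n. Sixty clean vials would put it below about 5%. Load that many, spread over several sessions.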